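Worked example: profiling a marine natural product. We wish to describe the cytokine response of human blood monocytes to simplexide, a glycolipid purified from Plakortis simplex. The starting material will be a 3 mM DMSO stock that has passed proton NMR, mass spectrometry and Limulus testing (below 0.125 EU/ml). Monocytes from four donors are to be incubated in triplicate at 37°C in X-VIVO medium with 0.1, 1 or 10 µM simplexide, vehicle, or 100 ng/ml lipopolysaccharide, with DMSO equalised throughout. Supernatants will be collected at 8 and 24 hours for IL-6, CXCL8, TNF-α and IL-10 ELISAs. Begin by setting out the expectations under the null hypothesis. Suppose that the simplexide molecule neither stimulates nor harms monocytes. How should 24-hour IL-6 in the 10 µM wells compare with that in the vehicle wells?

Resting monocytes release a little IL-6 as they adhere to plastic, and far more when an innate immune receptor is triggered. With DMSO equalised at about 0.33%, an inert simplexide could raise IL-6 only by bringing something active with it. The natural candidate in a sponge product is bacterial lipopolysaccharide, to which monocytes can respond at roughly 10 pg/ml.

The Limulus result tells us how much could be present. Going from 3 mM to 10 µM dilutes the stock 300-fold, leaving less than about 0.0004 EU/ml. At roughly 100 pg per EU, that is about 0.04 pg/ml at most, some two orders of magnitude too little to stimulate the cells.

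Under the null hypothesis, therefore, 24-hour IL-6 in the 10 µM wells should match that in the vehicle wells, within replicate variation. Baselines will differ among the four donors, so each should be compared with their own vehicle control. Both sets of wells should lie far below the lipopolysaccharide control, which should reach nanograms per millilitre.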